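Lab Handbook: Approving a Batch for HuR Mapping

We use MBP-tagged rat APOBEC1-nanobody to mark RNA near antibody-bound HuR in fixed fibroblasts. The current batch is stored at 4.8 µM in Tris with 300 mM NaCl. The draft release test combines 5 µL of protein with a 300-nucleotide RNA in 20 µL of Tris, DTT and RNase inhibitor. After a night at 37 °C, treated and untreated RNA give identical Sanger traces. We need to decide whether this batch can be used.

The protein stock fills a quarter of the reaction and brings in 75 mM NaCl. That alone can silence a good preparation in a Sanger assay, so retest before rejecting it.

1. Concentrate the protein to about 18 µM. It can then supply 1.2 µM enzyme with only 20 mM NaCl.
2. Total the salt from all components, using stock salt concentration × added volume / reaction volume. Aim for about 20 mM, since this matters more than adding extra enzyme.
3. Combine 1.2 µM enzyme and 0.1 µM RNA in 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor. Incubate for 16 hours at 37 °C, because editing can disappear at 25 °C.
4. Include a no-enzyme tube and reactions at 20, 50, 75 and 150 mM NaCl. The guidance comes from one construct and other labs report mixed results, so we must find our own limit.
5. Calculate T/(C+T) from sense-strand peak heights, favoring unpaired cytosines after A or U. About 25% is a pass, while anything below 5–10% is lost in noise. If all tubes are blank, verify salt and temperature before blaming protein or primers.
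6. Bind the fusion to antibody-stained cells and wash on ice in PBS. Cold and salt reversibly suppress editing while excess enzyme is present.
7. Rinse twice in cold low-salt buffer, then incubate in it overnight at 37 °C. Removing the salt and warming the cells turns the bound enzyme on.
8. Titrate the fusion around 1 µg/mL, because both excess and shortage reduce specificity.
9. Keep edit clusters shared by three replicates and subtract those in buffer-only controls, since background remains substantial.
10. Confirm that known HuR sites are enriched relative to cells without primary antibody. This shows that the marks depend on targeting.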